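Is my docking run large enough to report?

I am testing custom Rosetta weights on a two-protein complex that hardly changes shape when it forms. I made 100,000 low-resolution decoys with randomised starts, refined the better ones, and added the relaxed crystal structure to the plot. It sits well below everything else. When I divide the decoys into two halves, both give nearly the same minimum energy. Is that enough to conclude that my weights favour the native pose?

No, because both halves can miss the same deeper, non-native funnel. Short searches find narrow basins by luck, whereas your crystal pose started in one. Polishing the top clusters leaves that bias intact.

Redo the low-resolution stage with rigid-body replica exchange in RosettaScripts. Choose three temperatures, from mostly bound to mostly unbound, aiming for 25% swap acceptance. Refine every pose outside the hottest level with an interchain score no higher than +10, treating the native identically. Report a provisional pass only when independent simulations repeatedly bind and unbind, populate the same regions, and leave the native basin clearly lowest.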